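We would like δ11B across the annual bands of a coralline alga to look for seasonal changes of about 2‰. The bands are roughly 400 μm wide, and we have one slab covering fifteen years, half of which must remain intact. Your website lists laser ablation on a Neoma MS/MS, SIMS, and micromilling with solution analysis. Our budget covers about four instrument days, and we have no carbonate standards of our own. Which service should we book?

Book laser ablation on the Neoma MS/MS. Spots of 80 to 100 μm give four or five positions per annual band, with typical precision of 0.5 to 1‰ (2SD). Averaging parallel transects and stacking the fifteen years should resolve a 2‰ seasonal cycle, although individual years will be less certain. The instrument also filters out the scattered ions that bias carbonate results against glass standards, so you depend less on matched standards. When booking, ask for a carbonate check standard to be included, ideally high-Mg calcite. Have it, the alga and the glass run at the same spot size, since carbonate δ11B can read high when its spot is wider than the glass's.

Your record is only about 6 mm long, so three transects come to roughly 200 spots. Allow one day for setup, two for measurements and one for repeats. Everything fits on one polished section from the working half, cut along the growth direction. Photograph it beforehand so you can avoid conceptacles and borings, and request Mg/Ca alongside the spots, since its temperature cycle assigns each one to a season.

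SIMS is better if you need features below about 30 μm, but it is slower and relies on closely matched standards. Micromilling with solution analysis is the most precise, at around 0.2 to 0.3‰, but would realistically give only one or two samples per band. If time remains, two or three milled samples would make a useful independent check on the laser average.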